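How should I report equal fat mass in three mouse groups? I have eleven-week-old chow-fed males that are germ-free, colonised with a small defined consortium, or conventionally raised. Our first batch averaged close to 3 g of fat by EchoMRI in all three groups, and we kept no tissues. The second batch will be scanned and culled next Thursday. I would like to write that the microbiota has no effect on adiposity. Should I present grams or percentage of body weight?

Neither would support that sentence. Use Thursday's cull to weigh dissected fat depots, and make those your main result.

Your germ-free mice carry about 3 g of caecum, against roughly 1.5 g with a minimal community and 0.5 g in conventional animals. EchoMRI seems to read germ-free caecal contents sometimes as water and sometimes as fat. Anything from a small fraction to roughly half of the fat reading may come from the caecum, so your germ-free mice could be leaner despite the tie.

There is no easy rescue. Calibration does nothing about gut contents, and the error is too erratic for a fixed deduction. Taking the caecum off the body weight only changes the denominator. Scanning again with the caecum out brings its own artefact, which can push conventional fat readings upwards.

Here is what I would do:

1. Scan the mice alive to get lean mass, which is still a usable covariate.
2. At the cull, weigh each mouse yourself, then take out and weigh the full caecum.
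3. Pass the coded carcass to a colleague who knows neither the group nor the caecal size. One glimpse of that organ would unblind them.
4. Have them dissect and weigh the interscapular brown, inguinal white and visceral white fat, following identical landmarks every time.
5. Compare each depot in grams. For size adjustment, fit depot mass = intercept + group effect + slope × size, using lean mass or body mass minus full caecum. Avoid total weight, since about a tenth of a germ-free mouse is caecum.
6. Plot scanned fat against summed depots by group. Germ-free points that sit higher or spread more suggest interference. This is worth checking, as the evidence is narrow and lacks a chemical reference.

Call the depot weights an adiposity index, because they miss some fat. For your first batch, say that scans alone cannot establish similar fat mass.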